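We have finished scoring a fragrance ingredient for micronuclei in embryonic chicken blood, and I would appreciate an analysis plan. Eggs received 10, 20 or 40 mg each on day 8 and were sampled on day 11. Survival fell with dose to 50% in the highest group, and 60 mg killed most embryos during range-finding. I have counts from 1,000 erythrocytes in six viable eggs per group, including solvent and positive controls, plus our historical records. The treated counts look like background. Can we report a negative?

Very likely you can. A day-8 negative is suspect when strong toxicity holds the dose below about 1 mg/egg, because embryos may die before receiving enough to induce micronuclei. That calls for a retest with one day-9 dose. Your embryos tolerated 40 mg/egg, far above that region, so the standard schedule stands and you can analyse it normally.

1. Document the top dose. Viability of 50% meets the 40% minimum, and the losses at 60 mg explain why you stopped short of the 100 mg/egg ceiling.
2. Confirm that the data are complete. Three doses and both controls, each with six viable eggs and 1,000 cells per egg, are sufficient.
3. Replace every count x with √x + √(x+1) before calculating group means. Put your historical records on the same scale.
4. Validate the run. Your solvent mean may not exceed its historical mean by more than two standard deviations. Your positive control may not fall more than two standard deviations below its historical mean. If either fails, repeat the day-8 experiment.
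5. Compare each treated mean with the historical solvent mean plus four standard deviations. Also run a one-sided umbrella Williams test at P < 0.05.
6. If either check flags an increase, see whether it lies outside the historical range and is dose-dependent or reproducible. If neither flags anything in a valid run, report the ingredient as negative in this assay.

You do not need to measure the ingredient in blood or allantoic fluid. Analytical proof of exposure is required when a substance produces neither toxicity nor micronuclei, and your dose-related deaths already indicate that it reached the embryos.

In the report, give the schedule, viability by group, transformed means and control limits, and state that testing extended to a toxicity-limited dose of 40 mg/egg. Provided the checks pass, no further eggs are needed.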